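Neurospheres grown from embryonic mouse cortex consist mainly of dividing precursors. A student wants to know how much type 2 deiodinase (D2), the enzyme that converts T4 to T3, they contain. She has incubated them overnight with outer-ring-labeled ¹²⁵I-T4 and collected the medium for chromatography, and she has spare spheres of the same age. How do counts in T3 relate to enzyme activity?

Start from a balance: T3 in medium = T3 made − T3 retained − T3 destroyed. Precursors might retain T3, though this is untested, and deiodinase-3 destroys it, so medium can read zero despite active D2.

Eliminate retention by sonicating spheres and extracting the whole reaction with methanol. Suppress destruction by including 10 nM unlabeled T3 alongside tracer, 1–2 nM T4 and 20 mM dithiothreitol. Pilot 1–3 hours at 37°C.

Since half the label leaves as iodide, enzyme capacity = 2 × blank-subtracted fraction of counts in T3 × pmol T4 ÷ (mg protein × hours).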